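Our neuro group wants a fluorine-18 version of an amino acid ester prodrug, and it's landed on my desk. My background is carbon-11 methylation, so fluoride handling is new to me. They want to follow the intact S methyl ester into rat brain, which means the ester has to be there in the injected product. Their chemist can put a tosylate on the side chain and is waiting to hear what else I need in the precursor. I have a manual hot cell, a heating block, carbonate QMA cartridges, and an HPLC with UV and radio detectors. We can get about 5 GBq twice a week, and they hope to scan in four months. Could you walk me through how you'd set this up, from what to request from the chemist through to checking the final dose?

Settle the protecting groups first, because an N-Boc methyl ester can racemize almost completely during hot fluorination, even with a neutral eluent. Request 200 mg of the S methyl ester with a primary tosylate and an N-trityl group, which probably shields the alpha proton and comes off easily. Trityl may not suffice with a methyl ester, so request the more resistant N-trityl tert-butyl ester as a backup now. Also request nonradioactive standards of the fluorinated S ester, its racemate, the free acid and the protected intermediate.

Test the standard in rat plasma first. Rat esterases are very active, and PET can't distinguish ester from acid, so rapid cleavage could change the study.

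Rinse the QMA with water. Trap the fluoride and elute with 10 to 15 µmol of tetraethylammonium bicarbonate in 1 mL of aqueous acetonitrile. Dry at 95 °C under nitrogen with two or three 1 mL acetonitrile additions, since residual water ruins the labeling. Add 3 to 5 mg of precursor in 0.5 mL of dry acetonitrile and heat sealed at 85 °C for 5 to 10 minutes. Practice at low activity with tongs and a trapped vent, as manual handling adds finger dose quickly.

Cool, deprotect with TFA at room temperature for about five minutes, and dilute into cold buffer. Purify on semi-preparative C18 with ethanol and pH 4 to 5 acetate buffer, dilute with saline to under 10% ethanol, and sterile filter. Allow 90 minutes and expect a few hundred MBq once optimized.

Measure precursor and product ee from the first run, on a chiral column that resolves the racemate. If labeling is poor, check drying, then try 100 °C and recheck ee. If ee drops badly or the ester won't survive, label the tert-butyl ester, deprotect and re-esterify in methanolic HCl, checking ee again.

For a small loss, reduce the base or try 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol as eluent, though yield may suffer. For that, rinse a 46 mg QMA with 2 mL of water only, since bicarbonate conditioning can make the eluate more basic. Wash the trapped fluoride with 0.5 mL of dry methanol, elute, and evaporate at 60 °C for 5 minutes under vacuum and argon.

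Confirm identity by coinjection, radiochemical purity above 95%, ee on a chiral column, molar activity, pH and residual solvents and ammonium salt. Use radio-TLC for fluoride, which HPLC can underreport, and recheck for free acid at the latest injection time. Aim to have this working by month three.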